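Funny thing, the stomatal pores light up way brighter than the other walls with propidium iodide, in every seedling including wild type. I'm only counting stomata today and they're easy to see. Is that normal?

Yes, that's normal. Propidium iodide binds pectin, and the guard cell walls lining the pore are thick and pectin-rich. Dye also collects in the opening, while the cuticle slows its access to the other walls.

Since the stomata are easy to see, carry on counting. Just look for the pair of guard cells as well as the bright spot, because young stomata without an open pore can be dimmer and easy to miss.

If you later want pavement cell counts for a stomatal index, set the exposure for those fainter walls and let the pores saturate.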